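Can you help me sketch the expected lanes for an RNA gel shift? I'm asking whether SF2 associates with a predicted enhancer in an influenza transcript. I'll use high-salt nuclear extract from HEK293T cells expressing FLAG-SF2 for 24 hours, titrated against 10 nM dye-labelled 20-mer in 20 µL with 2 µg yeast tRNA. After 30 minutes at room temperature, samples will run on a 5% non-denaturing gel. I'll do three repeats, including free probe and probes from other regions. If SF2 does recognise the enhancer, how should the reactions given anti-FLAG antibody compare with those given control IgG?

A crude nuclear extract contains many RNA-binding proteins, so a shifted band alone could belong to any of them. Your antibody comparison addresses that, because anti-FLAG should move only complexes containing FLAG-SF2. Another protein could still be linking SF2 to the probe, but you are asking whether SF2 associates with the enhancer, and that would be true either way. It would matter only for a claim of direct contact, and it doesn't change the expected lanes.

The probe-only lane should have one fast band near the bottom. As extract increases, that band should weaken and one or more slower complexes should appear. With control IgG, the pattern should look like the same amount of extract without antibody.

With anti-FLAG, the SF2-containing band should weaken and its signal should move higher, as a supershift. On a 5% gel this may be a distinct band or material close to the well. The antibody can sometimes disrupt a complex, in which case the band fades without a clear new one, but a supershift is the more likely outcome. Expect some of the original shift to remain, since endogenous SF2 and other proteins carry no tag.

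Probes from regions that lack an SF2 site may show background shifts, but little or no response to anti-FLAG. The key feature of your sketch is an extra, slower band with the enhancer probe and anti-FLAG, absent from the neighbouring IgG lane.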